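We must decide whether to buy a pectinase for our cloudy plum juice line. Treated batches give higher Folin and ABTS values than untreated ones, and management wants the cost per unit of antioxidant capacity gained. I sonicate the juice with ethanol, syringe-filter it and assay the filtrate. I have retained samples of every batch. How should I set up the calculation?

Confirm the gain before pricing it. Your filter removes particles that may still carry antioxidants. If pectinase merely moves those compounds into solution, your filtrate improves while the whole juice gains nothing. Prefiltration can hide a fifth or more of the response, although the size in plum needs checking.

Make fresh extracts of treated and untreated juice, mix well and divide each. Assay one portion as usual. React the other with its solids still suspended, filtering through 0.22 μm nylon just before reading. Match reaction times and handle standards and blanks accordingly. Substituting a fast spin beforehand would still discard the particles.

For ABTS especially, compare reacted standards with and without filtration, since dye caught on nylon looks like antioxidant activity.

For each juice, calculate 100 × (1 − prefiltered result / postfiltered result). A larger shortfall in untreated juice means your current method flatters the enzyme. Divide enzyme cost per litre by the treated-minus-untreated gain per litre from the portions filtered last, provided that gain exceeds its uncertainty.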